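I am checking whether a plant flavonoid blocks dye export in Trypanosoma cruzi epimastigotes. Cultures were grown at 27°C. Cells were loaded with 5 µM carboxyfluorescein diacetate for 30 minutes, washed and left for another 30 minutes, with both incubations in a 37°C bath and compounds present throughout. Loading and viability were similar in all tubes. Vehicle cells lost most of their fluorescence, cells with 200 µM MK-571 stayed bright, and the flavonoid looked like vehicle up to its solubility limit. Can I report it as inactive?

Yes, you can report that it did not detectably inhibit efflux under these conditions.

A negative result in epimastigotes is doubtful when loading and efflux take place only at the growth temperature of 27°C. Controls probably export dye slowly there, so even a real inhibitor may leave cells looking much like them. Your incubations were at 37°C, so that concern does not apply. The dim vehicle cells and bright MK-571 cells confirm that the assay had room to show inhibition.

Proceed with the ordinary analysis. Place the gate at the vehicle control's 95th percentile and subtract the control's positive percentage from that of each sample. Divide each treated median by the vehicle median to obtain the inhibition index, where a value near one means no extra retention. Show the variation between independent cultures, with MK-571 alongside as the positive control.

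State the strain, dye, assay temperature and concentration range, since your conclusion is limited to them. You do not need another temperature series to support it.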